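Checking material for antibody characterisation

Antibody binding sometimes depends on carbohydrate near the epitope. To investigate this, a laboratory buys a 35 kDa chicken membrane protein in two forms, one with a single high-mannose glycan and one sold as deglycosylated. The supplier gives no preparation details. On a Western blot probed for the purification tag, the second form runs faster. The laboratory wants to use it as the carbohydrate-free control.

Faster migration does not exclude a residual sugar. To learn whether the blot could reveal one, treat the glycosylated stock to completion with Endo H and, separately, PNGase F. Electrophorese the products alongside each other, followed by the purchased control. The GlcNAc retained after Endo H contributes under 1% of the mass but can still cause an observable lag behind the PNGase F product. Because the effect is little studied, verify it by repetition. A consistent lag makes the control's position informative, whereas identical migration means that a one-sugar remnant would escape notice.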